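Destroying a thing and making it undetectable are different achievements, because detection may depend on one small, tough part of it.

People who count membrane vesicles with antibodies sometimes add Tween-20, a detergent, to make a negative control. The count can rise instead. Their assay requires only two marker proteins on the same object, and the scraps of a broken vesicle probably go on meeting that requirement.

People who study splicing wash RNA with another detergent, Empigen, expecting indirectly attached proteins to fall away. But a group called the exon junction complex is locked around the strand, and even its indirectly attached members remain. By different routes, both signals outlive the treatment.

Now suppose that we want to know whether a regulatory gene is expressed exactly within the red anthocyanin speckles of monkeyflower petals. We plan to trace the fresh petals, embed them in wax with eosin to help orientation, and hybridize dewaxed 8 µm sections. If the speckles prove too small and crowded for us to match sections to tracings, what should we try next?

Before drawing better tracings, notice that they substitute for something we have merely presumed lost. Concentrated signals often defeat that presumption. Our harsh treatment is the passage through fixative and alcohol, and our counterpart of the scraps or the locked complex would be leftover red pigment. We could abandon an answerable question without ever looking for it.

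In snapdragon, petal colours can persist in wax and disappear only with dewaxing and later processing. The reason is unknown, so for monkeyflower this justifies a trial and no more. It also tells us to look midway through the procedure, since the finished slide would be too late.

Embed a petal without eosin, which could mask the red, and inspect a section under brightfield. If the speckles are crisp, photograph every section in wax, hybridize, and align the second photographs by cell outlines. If they are absent or blurred, photograph fresh petals with landmarks that you can find again in sections.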